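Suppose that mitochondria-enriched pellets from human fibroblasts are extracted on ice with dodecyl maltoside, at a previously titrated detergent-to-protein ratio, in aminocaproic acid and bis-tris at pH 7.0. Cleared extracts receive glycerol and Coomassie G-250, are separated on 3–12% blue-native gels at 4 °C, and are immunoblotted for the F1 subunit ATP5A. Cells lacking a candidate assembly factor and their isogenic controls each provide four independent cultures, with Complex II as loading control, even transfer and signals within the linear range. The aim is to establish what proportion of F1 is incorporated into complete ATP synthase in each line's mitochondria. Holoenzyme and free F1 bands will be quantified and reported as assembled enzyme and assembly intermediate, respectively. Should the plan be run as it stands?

I want the proportion of F1 in complete ATP synthase inside mitochondria, and I will be measuring it after extraction and electrophoresis. If the factor is needed for assembly, I expect less holoenzyme and more free F1 in the knockout. What else would give me that pattern?

Unequal loading largely cancels in a within-lane ratio, and Complex II provides a check. Transfer is even and signals are linear, so neither should distort the proportions. Four independent cultures per line will show me culture variation, although they would all share any bias in the method.

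That leaves whether the bands existed before I lysed anything. Cold, neutral extraction helps, and the titration guards against a gross excess of detergent. However, a ratio that preserves normal enzyme need not preserve enzyme built without this factor. Dodecyl maltoside strips stabilizing lipids, and Coomassie adds negative charge and can combine with it to act like a mild anionic detergent. An enzyme with a subtly weakened membrane sector or stalk could hold its F1 in the mitochondrion and shed it during preparation or the run.

I would then see less holoenzyme and more free F1, reproducibly and only in the knockout, with Complex II unchanged. ATP5A staining cannot tell me whether that F1 was never attached or has fallen off. Since fragility is a plausible consequence of losing an assembly factor, this could change both my percentages and my interpretation.

I can test it by splitting the same pellets and handling one portion more gently. If free F1 largely disappears while holoenzyme rises, the original band was mostly a breakdown product. If the proportion holds, a pre-existing pool becomes much more credible, though that would not prove it is a productive intermediate.

I won't run the plan as it stands. I'll add a parallel digitonin extraction on dye-free clear-native gels for both lines, call the lower band simply free F1, and treat the blue-native proportions as mitochondrial estimates only if the methods agree.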